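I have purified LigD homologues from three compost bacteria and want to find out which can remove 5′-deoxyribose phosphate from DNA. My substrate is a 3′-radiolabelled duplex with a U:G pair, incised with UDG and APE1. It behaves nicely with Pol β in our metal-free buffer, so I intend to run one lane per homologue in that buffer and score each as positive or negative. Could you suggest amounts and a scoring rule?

Give each homologue five lanes, because one could miss an active enzyme. Your substrate has a one-nucleotide gap, which *Bacillus subtilis* LigD must fill before it detectably releases dRP. Pol β has no such need, so it cannot validate a negative. Whether your homologues need filling is unknown, and this comparison will tell you.

For three lanes, use your substrate with 0.6 mM MnCl₂ and no excess EDTA, adding no nucleotide, 10 µM dCTP or 10 µM CTP.

For the other two, assemble a fully paired nick whose 3′-labelled downstream strand has an extra, unpaired, 5′-phosphorylated deoxyuridine. Treat with UDG alone and assay without nucleotide, with and without manganese.

Try 60 nM protein and 1 nM DNA at 30°C for 30 minutes. Follow with 100 mM fresh NaBH₄ on ice and 20% urea-PAGE. Score products/(products + remaining dRP), counting phosphorylated, adenylated and sealed strands and correcting against enzyme-free lanes.

Verify positives by alkali resistance of sealed DNA and a borohydride-trapped adduct that shifts upon tag removal.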